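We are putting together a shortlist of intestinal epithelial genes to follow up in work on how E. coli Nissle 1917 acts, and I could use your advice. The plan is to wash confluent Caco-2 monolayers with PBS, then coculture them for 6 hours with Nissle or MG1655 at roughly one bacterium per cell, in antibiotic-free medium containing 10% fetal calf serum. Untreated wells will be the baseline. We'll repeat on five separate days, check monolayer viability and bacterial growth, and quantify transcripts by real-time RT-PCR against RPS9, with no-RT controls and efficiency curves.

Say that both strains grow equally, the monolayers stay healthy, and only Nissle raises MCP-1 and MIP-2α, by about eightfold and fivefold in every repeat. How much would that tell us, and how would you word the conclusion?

It helps to start with what this kind of assay assumes. Stimulating cells and measuring transcripts against a housekeeping gene was worked out largely on uniform mammalian cultures given defined stimuli. It relies on comparable exposure, healthy cells and a steady reference transcript. Your stimulus multiplies, so by six hours there will be far more than one bacterium per cell, and acidification or nutrient depletion could stress the monolayer. However, equal growth and healthy monolayers make that a poor explanation for a response to just one strain. Bacterial RNA should not amplify with human-specific primers, and RPS9 would have to fall roughly five- to eightfold with Nissle alone to create your result. That is unlikely in healthy cells and would be obvious in the raw Ct values. Your material has the properties the method needs.

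The other question is whether Caco-2 could give a response peculiar to itself. It is a tumour line with weak TLR4 signalling and no substantial mucus layer or immune neighbours, so the size of the response may well differ in tissue. To spoil your shortlist, though, the response would have to be essentially absent from normal epithelium. MCP-1 and MIP-2α are ordinary inducible products of intestinal epithelial cells, and both strains meet the same cells, so there is no specific reason to suspect that. Testing how far it generalises is the job of the follow-up.

I would put both genes on the shortlist and write: "In confluent Caco-2 cells, six hours of coculture with E. coli Nissle 1917 increased MCP-1 (CCL2) and MIP-2α (CXCL2) mRNA about eightfold and fivefold over untreated cells in five independent experiments. MG1655 induced neither, despite comparable bacterial growth and monolayer viability." That is good evidence of a difference between these two strains. Secreted protein and primary epithelium or organoids come next, before linking it to probiotic benefit.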